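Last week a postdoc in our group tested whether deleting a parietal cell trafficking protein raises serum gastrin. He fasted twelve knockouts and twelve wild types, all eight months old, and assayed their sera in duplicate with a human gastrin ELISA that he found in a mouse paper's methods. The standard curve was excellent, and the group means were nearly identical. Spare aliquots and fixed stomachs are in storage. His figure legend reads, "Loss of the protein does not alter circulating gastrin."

Choosing a published kit and trusting its standard curve is normal practice, but the curve only shows that the kit measures human standard. Such a kit can return ordinary values even for mice with established hypergastrinaemia. Weak recognition of mouse gastrin, poor sensitivity or serum background could each be responsible. The evidence is thin and does not implicate every human kit, so he should test his own.

1. Above all, he needs sera from about four mice known to have high gastrin and four matched normal mice. Mutants that cannot secrete acid are ideal. Sustained, strong proton pump inhibition will do if acid suppression is verified.

2. He should match ages and fasting times, put blood straight on ice, separate it cold and store serum at −80 °C, leaving spare aliquots unthawed.

3. One plate holds everything: 48 wells for study mice, 16 for standards and blanks, 16 for control mice, and 16 for spikes and dilutions. High serum should be diluted into the normal range, because seeing a huge rise does not guarantee seeing a doubling.

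4. He should read the controls first, calculating exp(mean ln positive − mean ln normal) with a Welch interval on the log scale. If the expected separation is missing or badly compressed, the run is uninformative and he should move to a mouse-validated radioimmunoassay. Good spikes and dilutions would not rescue it, since the spike is human and a cross-reacting substance can dilute linearly.

5. If the controls pass, he can compare genotypes with the same calculation.

6. Finally, he should count parietal cells per gland at matched sites, or measure maximally stimulated acid secretion, which luminal pH reflects poorly. Normal gastrin alongside reduced capacity calls for a second assay.

Until then the legend is unsupported, however narrow his confidence interval.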